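How many molecular species does one band contain? When transcription is halted by withholding a nucleotide, some polymerases overrun the stop. Their RNA can equal the length of a transcript that began earlier, so two products merge and use of the earlier start is exaggerated.

Likewise, a protease can trim so little from histone H1 that the product travels with the uncut protein. The band seems unchanged, and real cleavage is missed unless the released tip is tracked. Both measurements merge distinct species under a familiar name.

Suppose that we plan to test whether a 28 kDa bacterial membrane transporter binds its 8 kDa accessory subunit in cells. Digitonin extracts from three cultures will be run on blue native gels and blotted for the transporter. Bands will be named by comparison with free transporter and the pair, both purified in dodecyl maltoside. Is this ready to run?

Here too, distance travelled stands in for identity, allowing different forms to be confused. Extra lipid and detergent could enlarge free transporter much as overrunning lengthens RNA, making it pass for the pair. The true pair might shift beyond its standard and be dismissed. Such migration effects vary among laboratories, and remain a suspicion for this transporter.

Because the surroundings may alter mobility, purified standards need a further check. Run the verified pair and each component alone under the extract's detergent and lipid conditions, or spike each into extract beside an unspiked lane. Blot whole lanes for both subunits. Discount a candidate only if its standard still runs elsewhere, and support any match by co-immunoprecipitation.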